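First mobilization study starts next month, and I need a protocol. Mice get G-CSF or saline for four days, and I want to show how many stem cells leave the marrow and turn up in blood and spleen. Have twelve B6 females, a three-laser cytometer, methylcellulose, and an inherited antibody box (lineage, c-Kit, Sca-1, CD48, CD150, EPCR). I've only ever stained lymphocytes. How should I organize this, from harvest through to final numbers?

Use six mice per group, with flow to count phenotypic HSCs and colonies to measure progenitors. Give G-CSF at 125 µg/kg subcutaneously twice daily, harvesting two to three hours after the last dose. Stagger over two days with balanced groups, and practice on a spare mouse first to titrate antibodies.

Collect cardiac blood into EDTA, recording the volume. Weigh and mash the spleen, and flush both femurs into cold PBS with 2% serum. Keep everything sterile, lyse red cells, and count each suspension.

Stain 5 million marrow cells, 10 million splenocytes and the blood left after plating for 30 minutes on ice, including a viability dye. Gate live singlets, Lin⁻, c-Kit⁺ Sca-1⁺, then CD150⁺ CD48⁻ as your final HSC gate. Report EPCR separately, because G-CSF can lower it and requiring it could exaggerate marrow loss and miss mobilized cells. Overlay Sca-1 between groups too, since a rise can inflate counts. Give CD150 and EPCR bright fluorophores and fluorescence-minus-one controls, and gate c-Kit generously because G-CSF dims it. Unlike lymphocytes, HSCs need millions of events, and saline blood will contain almost none.

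Plate duplicates of 20,000 marrow cells, 100,000 to 200,000 splenocytes, and 20 and 100 µL blood equivalents in methylcellulose, checking that it contains cytokines. Score at days 7 to 10.

Multiply HSC frequency among live cells by total cell count, reporting per femur, spleen and mL of blood, and scale colonies likewise. Marrow loss won't equal peripheral gain, because cells also divide and settle elsewhere. Proving stem cell function would require competitive transplantation.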